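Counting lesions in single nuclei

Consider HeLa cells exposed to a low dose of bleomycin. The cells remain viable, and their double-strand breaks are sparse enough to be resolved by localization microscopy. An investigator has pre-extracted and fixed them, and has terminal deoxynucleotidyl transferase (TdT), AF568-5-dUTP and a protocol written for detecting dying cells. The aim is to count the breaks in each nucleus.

Recognizing a dying cell requires labelling only some of its abundant ends. Counting requires dye on as many ends as possible. Conventional one-hour reactions supply excess natural dNTPs, which TdT appears to add much more quickly than a bulky analogue. Some tails therefore probably contain no fluorophore.

The remedy is to favour the slow substrate and give it time. Combine 50 µM dye-dUTP, 10 µM total dNTPs and about 4 µL of kit TdT in roughly 100 µL of reaction buffer per coverslip. Hold at 37 °C for 12 hours in humid darkness. Three PBS washes and 30 minutes of blocking precede any other stain.

These values derive from limited, qualitative optimization and do not guarantee complete detection. They are checked by varying time and dNTPs on equally damaged cells until background-subtracted counts level off, with no-TdT background still low. Association with Ku or MRE11 beyond chance helps establish specificity, as other 3′ ends also react.

Different dyes need fresh optimization, and small analogues such as BrdUTP may not require this treatment.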